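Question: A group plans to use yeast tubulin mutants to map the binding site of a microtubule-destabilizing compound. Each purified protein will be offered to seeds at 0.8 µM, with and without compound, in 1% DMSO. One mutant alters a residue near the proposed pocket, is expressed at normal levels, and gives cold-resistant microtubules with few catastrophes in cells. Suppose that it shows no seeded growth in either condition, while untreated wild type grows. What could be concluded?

Model answer: A single loading, suited to the reference, is being used to judge a variant that may have a different drive to assemble. Growth on a template is observable only within an interval. With too little material nothing adds, and with too much, assembly or aggregation takes over in solution. A variant can shift that interval, so absence of signal does not reveal which side it is on.

Here the cellular traits suggest that 0.8 µM could be too high, although bare seeds do not prove it. Calling the residue essential for polymerization would be unjustified, and dropping the mutant might lose an informative test of the pocket. Without untreated growth, nothing follows about the compound.

The group should first establish a baseline by diluting pure mutant to around 0.1 µM, because it may grow measurably only below wild type's lower limit of about 0.5 µM. If the windows are separate, they should compare slopes of growth rate against concentration.

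If no concentration serves, they can compare a 1:1 blend with pure wild type at totals of 0.5, 0.7 and 0.9 µM. Evidence for this is limited to one mutant, and any drug response would describe the blend. Before adding compound, they should verify that the blends grow while 0.45 µM wild type alone does not.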